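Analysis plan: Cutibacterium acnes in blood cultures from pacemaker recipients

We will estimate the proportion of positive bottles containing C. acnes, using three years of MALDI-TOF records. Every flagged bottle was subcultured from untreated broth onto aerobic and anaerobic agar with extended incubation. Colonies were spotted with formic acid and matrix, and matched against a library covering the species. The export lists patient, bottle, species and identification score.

Use the identifications as recorded, with the usual score thresholds. Divide C. acnes bottles by all positive bottles, with confidence intervals allowing for clustering by patient.

Undercounting can arise when broth is treated with Brij 97/CAPS at pH 11.7 and filtered, which reportedly lyses and removes C. acnes despite its thick wall, and often Neisseria meningitidis. Reports are mixed, so users of that preparation should check each target species. Our spectra came from colonies that met neither buffer nor filter, so no tolerance test or correction is needed.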